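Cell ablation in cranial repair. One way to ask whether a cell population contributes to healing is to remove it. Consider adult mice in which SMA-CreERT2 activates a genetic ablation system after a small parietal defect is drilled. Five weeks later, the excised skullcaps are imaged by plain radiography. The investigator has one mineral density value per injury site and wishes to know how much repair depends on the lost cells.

A radiograph superimposes old bone and every layer of repair. Because the dural layer provides roughly three fifths of new bone and largely escapes this driver, substantial losses elsewhere may barely alter the image. The layers must be measured individually. Section through the defect and adjoining skull, then outline new bone above the outer cortex, past the cut margin and under the inner cortex. Make the primary comparison at sites labeled in injured reporters receiving identical tamoxifen dosing, using one mean per mouse per site. Treat the dural layer as an internal reference.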